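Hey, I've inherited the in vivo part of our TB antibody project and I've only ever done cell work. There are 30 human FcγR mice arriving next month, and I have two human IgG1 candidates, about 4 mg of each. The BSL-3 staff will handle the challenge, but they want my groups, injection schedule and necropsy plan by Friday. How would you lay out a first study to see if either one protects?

I'd run three groups of eight (candidate A, candidate B and an irrelevant human IgG1), with lung CFU at day 21 as the primary endpoint. Avoid the two-week harvest that works in B6, since human FcγR mice can have lower lung counts then, which may leave too little growth to show protection. Use three more mice on day 1 to confirm delivery of the facility's standard low dose, usually 50 to 100 CFU, and give the last three isotype and take them on day 14 to learn your colony's early kinetics. Eight per group detects about 0.5 log if the SD is 0.3.

Give 100 µg intraperitoneally in 200 µL PBS the day before challenge and again on day 10 to maintain exposure. That uses 1.6 mg of each candidate, leaving enough for ELISA standards and a repeat if you use low dead space syringes. Order 5 mg of isotype now, and check all three for endotoxin and aggregates. Anti-human antibodies usually take four to five weeks to rise, but have the mice watched for 30 to 60 minutes after the second dose in case of a reaction.

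Allow one to two weeks of acclimatization, balance sex and age, mix treatments within cages, and expose everyone in one run. Weigh weekly, and confirm that your animal protocol covers the injections and humane endpoints.

At necropsy, collect serum, plate the same lung lobes from every mouse plus the spleen (which may still be below detection), and fix one consistent lobe for histology. Ask for serial dilutions on 7H11, and freeze spare homogenate in case of contamination. Count blind at three to four weeks, then compare lung log10 CFU against isotype by ANOVA with Dunnett's test. Measure serum human IgG so that you can distinguish an inactive antibody from one that cleared, and agree beforehand how samples can leave containment.

Day 21 is a reasonable default, but the best day isn't established. If your lab already has a growth curve in this strain, pick the earliest time when burdens approach B6 levels. Leave Fc-silent comparisons until you have a candidate that protects.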